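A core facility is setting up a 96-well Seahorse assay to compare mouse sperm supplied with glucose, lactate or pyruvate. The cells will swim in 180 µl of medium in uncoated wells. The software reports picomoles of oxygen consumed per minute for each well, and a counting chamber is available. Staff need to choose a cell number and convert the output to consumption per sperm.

Base both loading and normalization on the sperm enclosed when the probe descends. Obtain that chamber volume, v, from your instrument's specifications.

With N sperm dispersed in volume V, the concentration is C = N/V. The probe traps Cv cells. If each consumes oxygen at rate q, the reported rate is R = qCv, so:

**q = R / (Cv).**

The tempting calculation R/N equals qv/V. For a chamber near 2 µl in a 180 µl well, it is about 90 times too small.

The same relationship sets the load. Enclosing 80,000 sperm, as eight million per 200 µl does on an XFp, requires N = 80,000 × V/v, or roughly seven million here. Such crowding need not force you to attach the cells, because the chamber reopens and mixing restores its oxygen.

That target is unconfirmed on this model, so titrate it, requiring steady rates and complete oxygen recovery. Determine C by mixing each well after the run and counting a 10 µl sample. The derivation assumes uniform dispersion, and settling would bias q upward.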